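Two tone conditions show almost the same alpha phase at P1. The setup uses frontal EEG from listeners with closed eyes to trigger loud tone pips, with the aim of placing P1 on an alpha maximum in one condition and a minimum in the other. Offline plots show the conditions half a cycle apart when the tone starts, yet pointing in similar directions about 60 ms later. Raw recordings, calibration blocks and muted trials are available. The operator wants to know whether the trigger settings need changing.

**Likely cause.** Check whether the plots came from a zero-phase filter, such as a forward-backward band-pass. It draws on future samples, so later evoked activity can drag both conditions toward one phase. Most of the separation can vanish even when onset phases are correct. This alone is no reason to change the triggers.

**Procedure.** The third step matters most.

1. Find each listener's alpha frequency f in an eyes-closed spectrum after removing the 1/f trend. Find P1 latency L, in seconds, from random-phase tones heard with eyes open.
2. Confirm that the onset target was (desired P1 phase − 360° × f × L) modulo 360°, with peaks at 0°. For 10 Hz and 0.060 s, the targets are 144° for a peak and 324° for a trough.
3. Recompute phase with the endpoint-corrected Hilbert transform. Take one raw window ending at onset and another ending at L. Fourier transform each, set negative frequencies to zero, and double positive ones. Multiply by the complex response of a causal filter passing 0.75f to 1.25f, invert, and read the last sample's angle.
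4. Score targeting at onset by averaging exp(i × (measured − target)) over trials, in radians. The angle is the bias and the length is the consistency. Around 10° and 0.9 are attainable, though scoring with the triggering algorithm is optimistic.
5. Report the causal P1 phases, whose means should be close to opposite.

**Verification.** Plot both estimates over time. Look for a zero-phase amplitude dip and abrupt swing, most likely in the trough condition. Next, add the mean random-phase response to muted trials and run both pipelines. Zero-phase convergence there shows that no reset is needed to explain the symptom.

**Cautions.** Causal filters lag and mainly show where prestimulus alpha was heading. The evidence for leakage is limited and does not exclude true resetting. Expect less convergence when responses are small relative to alpha.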